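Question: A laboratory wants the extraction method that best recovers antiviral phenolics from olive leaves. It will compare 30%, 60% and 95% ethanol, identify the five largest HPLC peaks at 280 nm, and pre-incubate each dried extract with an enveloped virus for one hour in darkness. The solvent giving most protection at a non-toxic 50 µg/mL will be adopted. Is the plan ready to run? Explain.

Model answer: The design measures the activity of everything extracted but identifies only the abundant components. Whenever a minor component is far more potent than the major ones, its effect is liable to be assigned to them.

Stronger ethanol tends to recover more green pigment, including the chlorophyll derivative pheophorbide A, which is unlikely to be among the five peaks. The 95% extract could win on pigment and be wrongly judged the best source of antiviral phenolics.

The plan therefore needs an addition. At one part per thousand, pheophorbide A would reach 50 ng/mL, which can be enough to explain all the protection despite the darkness. Because laboratories have obtained mixed results, its effect must be checked in this assay.

The laboratory should quantify it in each extract at 650 nm against an authentic standard, and fit a curve to three independent titrations of the pure compound under identical conditions. It should then subtract the protection predicted for each extract's pigment concentration from that observed, lowering the dose if the prediction approaches 100%. The strongly protective extract with the greatest significant excess should be fractionated to see whether phenolics are responsible.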